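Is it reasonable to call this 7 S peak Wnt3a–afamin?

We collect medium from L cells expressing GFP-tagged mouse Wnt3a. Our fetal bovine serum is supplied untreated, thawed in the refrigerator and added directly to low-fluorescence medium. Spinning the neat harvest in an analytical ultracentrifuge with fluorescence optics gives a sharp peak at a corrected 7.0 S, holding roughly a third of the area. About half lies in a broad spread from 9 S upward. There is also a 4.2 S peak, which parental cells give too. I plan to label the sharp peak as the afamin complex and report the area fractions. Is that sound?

Yes, go ahead. The thing that would change my reading is serum that had been heat-inactivated at 56 °C. That treatment impairs formation of the Wnt3a–afamin complex, leaving a weak 7 S peak and mostly high-molecular-weight material. The profile then partly reflects how the serum was handled. Yours arrived untreated and went straight from a cold thaw into the medium, so that cause is absent. You have no need to replace the serum or add purified afamin.

Your proportions are also ordinary. Even with intact afamin, large assemblies carry around half the signal, although the narrow carrier peak may look more impressive.

Label 7.0 S as the afamin complex, any feature near 9.6 S as a probable trimer, and the faster material as larger assemblies. Leave those without masses, because their positions move on dilution. Mark 4.2 S as albumin-associated background. Then integrate each region and divide by the total area, just as you intended. If you want direct evidence of identity, immunodepleting afamin should shrink the 7 S peak.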